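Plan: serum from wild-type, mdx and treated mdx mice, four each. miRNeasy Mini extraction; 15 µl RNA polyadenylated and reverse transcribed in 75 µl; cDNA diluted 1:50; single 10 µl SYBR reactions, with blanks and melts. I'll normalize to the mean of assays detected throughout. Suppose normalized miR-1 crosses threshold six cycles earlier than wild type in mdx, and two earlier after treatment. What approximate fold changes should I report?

Polyadenylation gives each microRNA a tail for priming reverse transcription, and SYBR fluorescence then follows a product that roughly doubles each cycle. Relative abundance is therefore 2 raised to the number of cycles gained after normalization. The reaction volumes and 1:50 dilution apply to every sample and cancel in the ratios.

The calculation assumes near-perfect amplification, so could lower efficiency matter? At 90% efficiency, six cycles would represent about 47-fold and two cycles about 3.6-fold. That would trim the estimates without altering the picture of a large rise that treatment mostly reverses, so approximate values are appropriate.

With wild type set to 1, I will report miR-1 as about 64-fold higher in untreated mdx (ΔΔCt = −6) and about 4-fold higher in treated mdx (ΔΔCt = −2). The four-cycle gap between the mdx groups means that treatment lowers miR-1 about 16-fold, or roughly 94%, although the mean remains above wild type.

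I will plot all four mice per group, calculate confidence intervals on the normalized Ct values, and convert those limits to fold changes.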